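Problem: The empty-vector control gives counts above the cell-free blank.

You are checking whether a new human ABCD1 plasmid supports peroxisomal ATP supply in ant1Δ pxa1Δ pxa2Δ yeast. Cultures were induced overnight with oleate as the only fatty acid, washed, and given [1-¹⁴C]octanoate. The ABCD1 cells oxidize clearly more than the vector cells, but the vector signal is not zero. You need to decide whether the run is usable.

Keep the run, continue using oleate, and report ABCD1 activity relative to the matching vector control. This host normally retains roughly a tenth of wild-type oxidation after oleate culture, probably through Aac2p. Calculate each rate as (labelled CO₂ + acid-soluble products) / (time × cell number).

The growth medium undermines this assay when it supplies an acyl-CoA that the transporter handles well, apparently because that substrate competes with ATP. Oleate does this to ABCD2 and ABCD3, which must therefore be tested in cells grown on ethanol without fatty acids. Your plasmid encodes ABCD1, which favours longer chains such as C22:0, and you added none of those. Its activity remains easy to see on oleate, usually at a few times the vector rate, so regrowing the cells on ethanol is unnecessary.

Proceed to the normal confirmation. Since octanoate activation requires CoA as well as ATP, measure peroxisomal ATP with a targeted ATeam sensor and its nonbinding control, and use a cytosolic sensor to verify that the strains have comparable ATP outside the organelle.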